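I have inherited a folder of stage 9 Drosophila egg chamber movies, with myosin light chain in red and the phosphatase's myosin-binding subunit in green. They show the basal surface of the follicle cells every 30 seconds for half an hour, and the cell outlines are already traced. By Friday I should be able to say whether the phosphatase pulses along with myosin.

Above all, I need to measure inside a small square on each cell's brightest medial myosin patch. I'll place it using time-averaged myosin alone and hold it fixed relative to the cell. Phosphatase shifts toward that patch during pulses while its basal total barely changes, so those ready-made outlines, even shrunk to exclude junctions, would cancel gains against losses. I'll still extract the whole-cell mean and plot it beside the square's trace, both bleach-corrected and divided by their means. If the square oscillates with myosin while the whole cell stays flat, that suggests redistribution.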